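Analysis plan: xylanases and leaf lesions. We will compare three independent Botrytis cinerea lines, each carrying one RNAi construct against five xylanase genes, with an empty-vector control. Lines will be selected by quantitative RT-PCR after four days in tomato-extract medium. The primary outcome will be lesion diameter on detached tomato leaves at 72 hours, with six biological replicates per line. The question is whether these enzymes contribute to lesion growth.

Measure each of the five transcripts in the 72-hour lesions before interpreting diameters. In this fungus, a construct silencing five xylanases in tomato extract silences just three in leaves, while two exceed wild-type levels.

Use fungus-specific references and primers outside the construct. Subtract mean reference quantification cycle (Cq) from target Cq, then subtract the corresponding value for control lesions, giving ΔΔCq. Report 2^(−ΔΔCq) per gene, assuming near-100% efficiency, without averaging targets.

If any gene escapes, we will neither attribute smaller lesions solely to the silenced genes nor call the family dispensable from normal ones.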